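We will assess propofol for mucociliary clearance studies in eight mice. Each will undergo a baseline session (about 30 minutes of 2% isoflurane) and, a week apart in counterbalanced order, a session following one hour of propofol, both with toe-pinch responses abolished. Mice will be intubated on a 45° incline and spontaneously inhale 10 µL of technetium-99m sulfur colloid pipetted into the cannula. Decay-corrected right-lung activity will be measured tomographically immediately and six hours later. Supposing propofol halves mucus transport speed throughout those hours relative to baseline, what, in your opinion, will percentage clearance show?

I'll follow the tracer from the pipette. Some stays in the cannula, and some reaches the trachea or left lung, but none of that enters the initial right-lung count, so variable delivery largely divides out. The colloid is insoluble and little label should escape into blood. Decay is corrected, and tomography should separate swallowed activity in the gut from lung. Loss from the right lung therefore mainly reflects transport up the airways.

What gets left behind is mostly alveolar tracer, which barely clears in six hours. Could propofol change that share by altering breathing? It could somewhat, but this is a liquid bolus delivered through the same cannula, at the same volume and incline, and at a similar anaesthetic depth. As a rough illustration, suppose 40% lands on ciliated airways and three quarters of that clears at baseline, giving 30% clearance. Halving the rate clears half of that pool, giving 20%. To erase the difference, propofol would have to raise the airway share consistently from 40% to 60%. That seems unlikely with this delivery, and the central-to-peripheral distribution in the initial scans would reveal it.

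Next I wonder whether six hours is so long that both sessions reach the same plateau. That would require nearly all the clearable tracer to leave even at half speed. Material in the large bronchi may do so, but an aspirated bolus also reaches small airways, where transport is much slower and clearance continues for hours. I expect this to compress the difference without abolishing it.

In my opinion, percentage clearance will be lower after propofol than in the same mice at baseline. The reduction will probably be somewhat less than half, with clearance roughly 55 to 75% of its baseline value, because the amount cleared is not linear in speed. The paired design should show the slowing, although it will not measure transport speed directly.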